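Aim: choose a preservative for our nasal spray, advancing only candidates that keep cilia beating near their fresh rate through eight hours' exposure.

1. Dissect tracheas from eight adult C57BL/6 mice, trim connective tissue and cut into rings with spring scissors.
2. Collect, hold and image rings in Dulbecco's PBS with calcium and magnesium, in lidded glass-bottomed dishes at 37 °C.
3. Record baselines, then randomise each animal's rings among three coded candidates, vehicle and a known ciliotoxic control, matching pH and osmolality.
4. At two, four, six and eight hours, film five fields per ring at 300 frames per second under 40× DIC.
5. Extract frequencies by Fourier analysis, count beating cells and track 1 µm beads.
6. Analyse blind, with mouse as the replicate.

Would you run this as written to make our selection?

Our pass mark is the fresh beat rate, so we need to ask what separates an eight-hour ring from its baseline. It has been exposed to preservative, but it has also spent eight hours warm in a salt solution. Standard Dulbecco's PBS with calcium and magnesium contains no glucose or other fuel. Cilia consume ATP continuously, and although tissue reserves may support a short recording, we cannot count on them lasting all day. Slowing or stopping could therefore reflect starvation.

Would the vehicle rings correct for that? They would reveal the decline, but dividing by them only works if starvation and toxicity act independently. A preservative that makes membranes slightly leaky increases the energy spent on ion pumping, which a fed cell might afford and a starved cell might not. We could reject an acceptable candidate, or lose the differences between candidates as everything runs down. The ciliotoxic control would still stop the cilia, so it would offer little reassurance.

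The other worries look smaller. Phosphate buffering needs no carbon dioxide, lids limit evaporation, and pH and osmolality are matched. Filming at 300 frames per second comfortably resolves beating at roughly 10 to 25 hertz. Cutting injures some cells, but baselines and randomisation within each mouse spread that fairly. Measuring frequency alone could favour the surviving cells, but we also count beating cells and track beads. Mouse trachea is not human nose, though it is reasonable for an initial selection.

I would make two changes before selecting. We should collect, hold and image in a nutrient medium buffered for room air, such as serum-free, HEPES-buffered DMEM with glucose, keeping pH and osmolality matched. We should then confirm on a few rings that vehicle alone stays near baseline for eight hours before committing the remaining animals. I am fairly confident that plain PBS risks a misleading selection, though less sure how soon the decline would appear.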